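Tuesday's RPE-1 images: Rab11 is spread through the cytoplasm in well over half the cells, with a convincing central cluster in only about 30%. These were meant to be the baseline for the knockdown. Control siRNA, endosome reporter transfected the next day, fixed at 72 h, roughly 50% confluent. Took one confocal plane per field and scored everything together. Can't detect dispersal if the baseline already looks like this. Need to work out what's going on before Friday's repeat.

My best bet is that the reporter is disturbing the compartment, with single-plane imaging making it look worse. I pooled transfected and untransfected cells, so I can start by rescoring Tuesday's images as reporter-negative, dim and bright. The possibilities, in order, are these.

1. The reporter is dispersing Rab11. It was expressed for about 48 h. If it's a FYVE or PX probe, it can sequester the PI3P needed to maintain the cluster, even in dim cells, though I need to check that in RPE-1. Excess Rab5 can also alter endosome traffic. If negative cells keep their clusters, I'll drop it and stain for EEA1. If it's essential, I'll try a quarter of the DNA for only the last 16 to 24 h, and accept that only if Rab11 matches reporter-negative cells. Normal transferrin release wouldn't clear it, since that can continue without the cluster.

2. The single plane missed the cluster. The centrosome can sit above or below the focus I chose, including under the nucleus. I'll reimage the same slides with whole-cell stacks at 0.3 to 0.5 µm steps. If clusters appear regardless of reporter level, sampling explains it.

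3. This is partly normal for these cultures. Rab11 clustering varies with cell state, and subconfluent, cycling RPE-1 may have a loose compartment. If untreated cells look the same, I'll compare 50% with 80% confluence and exclude mitotic cells.

4. Two rounds of lipid or the control siRNA stressed the cells. If untreated cells are fine but siRNA-only cells aren't, I'll reduce the lipid and try another control at 5 to 10 nM.

On Friday I'll run untreated, control siRNA alone, control siRNA plus reporter, and knockdown without reporter, all at matched density. I'll fix in warm 4% PFA for 15 minutes, permeabilise with saponin and co-stain pericentrin. One extra coverslip gets 10 µM nocodazole for 1 to 2 h as a positive control for dispersal.

Instead of calling clusters by eye, I'll measure the fraction of Rab11 within about 3 µm of the centrosome on background-subtracted sum projections, blinded, in at least 50 cells per condition. If control and nocodazole separate clearly, the baseline is usable. If they don't, I'll try a 30 to 45 minute transferrin load in reporter-free cells as the readout.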